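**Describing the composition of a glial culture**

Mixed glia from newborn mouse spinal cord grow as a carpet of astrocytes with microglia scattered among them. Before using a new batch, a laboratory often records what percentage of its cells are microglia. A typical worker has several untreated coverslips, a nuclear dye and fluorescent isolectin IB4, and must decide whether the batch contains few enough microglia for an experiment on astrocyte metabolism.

The estimate requires a marker that reveals microglia of every shape. IB4 can stain round, activated cells intensely yet leave ramified cells indistinguishable from the astrocytes around them, and reducing the threshold also captures background. If two thirds of the microglia are ramified, the true percentage could be up to three times the lectin estimate, allowing an unsuitable batch to pass.

Label fixed, permeabilized coverslips for Iba1 or CD11b, adjusting the antibody until fine processes are visible, and counterstain the nuclei. Image at least ten random fields under uniform settings, selecting them independently of any lectin signal. Divide the number of nuclei within antibody-positive bodies by the number of all nuclei, and multiply by 100. Use IB4 only to describe the round subset.

This caution comes from qualitative observations in rat cortical cultures, and mouse spinal cultures may behave differently. To test it, double-stain an untreated coverslip and identify cells by lectin before looking at the antibody. IB4 alone is acceptable if it recovers both the ramified and the round cells that the antibody shows.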